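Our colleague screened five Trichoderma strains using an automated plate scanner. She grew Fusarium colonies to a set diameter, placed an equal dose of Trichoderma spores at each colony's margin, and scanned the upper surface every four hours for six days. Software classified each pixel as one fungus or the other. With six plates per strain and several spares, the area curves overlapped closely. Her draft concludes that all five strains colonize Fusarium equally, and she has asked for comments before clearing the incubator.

A surface scan gives each pixel one label, however much mycelium lies below it. Trichoderma running along the agar under Fusarium is therefore scored as Fusarium, and a deep mat counts the same as a thin film. Frequent scanning cannot supply the missing depth. Her curves support similar surface spread, but the claim about colonization needs a count of Trichoderma DNA in whole colonies.

She should take a final scan and section the spares vertically through the inoculation site to locate the growth. Hidden invasion varies with the host, and the evidence is too slight to offer a correction factor for her curves.

The essential step is a complete harvest. From each main plate she should collect all mycelium within the Fusarium perimeter, including both the overlying Trichoderma and the layer pressed against the agar, while excluding growth outside it. Skimming the top would repeat the scanner's omission. Each harvest should be weighed, frozen and homogenized on its own, and a weighed portion extracted.

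Next comes absolute qPCR with Trichoderma-specific primers, using a target with the same copy number in all five strains, preferably one. Known standards in tenfold steps define Cq = a + b × log10(copies). She should verify that Fusarium alone gives no signal, that 10^(−1/b) − 1 is about 0.9 to 1.1, and that diluted extracts give matching estimates after correction.

Each reaction holds N = 10^((Cq − a)/b) copies, and each colony holds N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Unlike a DNA proportion, this total does not rise simply because Fusarium shrinks.

Finally, she should compare log10 totals with plates as replicates, reporting each mean difference d as a 10^d-fold change with a confidence interval. Sporulation belongs in the report, since spores and dead cells are counted too. Any claim of parasitism or killing would need separate evidence.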